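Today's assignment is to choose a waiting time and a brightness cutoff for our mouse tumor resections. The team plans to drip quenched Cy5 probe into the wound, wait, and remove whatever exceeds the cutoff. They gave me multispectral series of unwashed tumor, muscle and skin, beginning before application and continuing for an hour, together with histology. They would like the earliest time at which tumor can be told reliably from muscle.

Both choices depend on how much muscle signal really is activation. Intact probe emits too, and counting it could push my cutoff high enough to miss tumor. Subtracting the first frame would still leave later pooling looking positive.

So I will rebuild the curves first, exploiting any spectral difference between the forms. Skin immediately after application gives me the intact reference, and tumor at maximal activation gives me the activated one. Each needs its own pre-probe autofluorescence subtracted. Then I will fit every cube as a nonnegative sum of those two, tissue and stage. Only the activated component goes forward, corrected for its pre-probe value, area and any volume differences. I will look for the earliest time when histologically confirmed tumor separates from muscle and set the cutoff between them. The surgeons must then use the same processing.

Better accuracy is not guaranteed, so I will see whether omitting the intact component changes my recommendation. I also need skin to stay low and an inhibitor control. Indistinguishable references or unstable weights would send me back to one dye spectrum with baseline subtraction.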